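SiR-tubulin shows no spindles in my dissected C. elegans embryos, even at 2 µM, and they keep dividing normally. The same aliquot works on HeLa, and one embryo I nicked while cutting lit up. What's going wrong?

The eggshell's permeability barrier is almost certainly keeping the dye out. Your nicked embryo shows that the probe labels worm microtubules once inside, so raising the concentration is unlikely to help.

The usual fix is partial perm-1 RNAi. Feed L4s for about 14 to 20 hours at 20 °C, diluting the bacteria with empty-vector culture if the embryos are unhealthy. Check a few with FM4-64, which outlines the cell membranes only in permeable embryos. Then start SiR-tubulin at about 100 nM. It stabilizes microtubules, so 2 µM could disturb division once it gets in. Compare division timing and spindle positioning with permeabilized embryos given DMSO alone.

Permeable embryos are sensitive to osmolarity and pressure. Dissect in about 0.7x egg salts or blastomere culture medium, and image in an open chamber or with spacers instead of squeezing them onto an agar pad.

If RNAi doesn't suit the experiment, gentle coverslip pressure or laser puncture can breach individual eggshells, though less reproducibly. If you just need to see spindles, a GFP or mCherry tubulin strain from the CGC is easiest and leaves the embryo intact.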